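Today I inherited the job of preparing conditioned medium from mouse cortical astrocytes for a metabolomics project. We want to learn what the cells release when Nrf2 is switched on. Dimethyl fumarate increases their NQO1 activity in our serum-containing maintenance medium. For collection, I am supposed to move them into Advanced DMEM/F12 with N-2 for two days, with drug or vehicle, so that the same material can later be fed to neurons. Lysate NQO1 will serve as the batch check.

The whole comparison assumes that Nrf2 stays low in my vehicle flasks. In human astrocytes, this collection medium can raise it to an apparent ceiling, and the rise needs no neurons. If mouse cells behave similarly, drug over vehicle will be about 1 and I will be comparing two Nrf2-active samples. Extra flasks would not fix that. The evidence is narrow, covering NQO1 activity in human cells from one supplier, so I need to find out for our cells.

First, I will plate astrocytes at collection density and give them two days in maintenance medium, the proposed medium or Neurobasal/B-27. The last is the best-supported alternative, specifically with 20 mM added KCl. I can include standard DMEM/F12 with N-2, although drug responsiveness there is uncertain.

Second, each medium gets vehicle or 40 µM dimethyl fumarate for about the final 30 hours. I will check viability and use lysate dilutions to establish that the NQO1 assay is linear.

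Third, I will calculate B, the test-medium vehicle activity over the maintenance vehicle activity, and F, the drug activity over its own vehicle. A fixed ceiling predicts F of roughly maintenance F divided by B. If the medium lifts the baseline as much as the drug normally does, nothing is left to induce.

Fourth, any rise must disappear with siRNA against mouse Nrf2 and persist with non-targeting siRNA before I attribute it to Nrf2.

Fifth, if B is high and F is near 1, I will change the base to one with B near 1 and preserved F. Removing supplements is a poor first move, since none has been implicated. If the proposed medium passes, I can keep it.

Finally, I will confirm induction under the real collection schedule and check that the recipient neurons differentiate properly in the chosen medium. That pilot's effect and variance will guide how many batches I prepare.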